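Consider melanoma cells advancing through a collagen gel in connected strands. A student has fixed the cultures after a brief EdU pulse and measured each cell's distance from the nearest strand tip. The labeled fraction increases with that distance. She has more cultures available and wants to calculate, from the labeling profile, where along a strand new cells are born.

Each EdU signal arises where a cell is copying DNA, while each birth occurs wherever that cell arrives after G2. Let x be distance from the tip, v the mean tipward speed during G2, and T its duration. A cell leaving S at x₀ lies, on average, at x₀ − va at G2 age a, and divides near x₀ − vT, stopping at the tip. If v were 0.05 µm/min and T four hours, the shift would be 12 µm, roughly a cell width. That can make the least-labeled position divide most.

Two tests follow. First, stationary cells with uniform phase durations give G2/S ≈ T/Tₛ everywhere, where Tₛ is S duration. Count G2 cells (cytoplasmic cyclin B1, phospho-histone H3 negative) and divide by EdU counts at each position. Drift raises this quotient tipward. Two-color FUCCI reports the sum, in which opposing gradients can cancel.

Second, displacement grows with age. Fix immediately after pulses lasting 15 to 120 minutes. Unlabeled G2 cells are older and should lie farther forward.

Support for drift varies among laboratories, so measure v relative to the tip from about a hundred tracks, and count divisions per cell-hour by position.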